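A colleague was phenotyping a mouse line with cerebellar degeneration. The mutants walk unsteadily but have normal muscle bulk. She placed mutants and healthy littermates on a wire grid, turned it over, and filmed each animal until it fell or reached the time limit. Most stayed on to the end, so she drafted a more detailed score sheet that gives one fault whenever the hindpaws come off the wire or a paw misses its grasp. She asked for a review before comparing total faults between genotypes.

Take hindlimb releases out of the fault total. Healthy mice clamber about and sometimes hang by their forepaws alone, probably because they can spare the support. Ataxic mice tend to keep their hindpaws attached and stop moving. Since healthy animals may release ten or twenty times as often, this sheet could rank the littermates as the impaired group.

Have someone blind to genotype count each occasion when the hindpaws leave while the forepaws hold, provisionally reading more as better. Reserve faults for clear missed grasps and grip loss leading straight to a fall. List forelimb releases separately, with no assumed direction.

Add the number and summed duration of motionless episodes, reading more as worse. These pauses often last under 3 s, so try a 1 s minimum and settle it on coded pilot clips. Keep latency and the number reaching the limit, and divide the scores by hanging time if it varies.

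The evidence for this reading is narrow. Check it against beam walking with Spearman correlations inside each genotype, and reconsider if frequent releasers slip more or fall early.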